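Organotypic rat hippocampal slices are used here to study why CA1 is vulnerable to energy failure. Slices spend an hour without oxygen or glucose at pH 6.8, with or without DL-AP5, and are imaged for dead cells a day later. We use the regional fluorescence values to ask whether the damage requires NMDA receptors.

These images arise from several injury routes acting together. Starved tissue releases glutamate, which activates NMDA receptors and, in mild acid, potentiates the proton-gated channel ASIC1a. L-AP5 potentiates that channel too, so unchanged staining under DL-AP5 cannot exclude NMDA receptors.

1. Switch to 50 µM D-AP5, because it does not directly enhance ASIC1a. CGS19755 is unsuitable because it also blocks glutamate's action on the channel.
2. Bring drug-containing media within 0.02 pH units of controls, because small mismatches mimic potentiation.
3. Cross vehicle and D-AP5 with the presence or absence of 100 ng/mL psalmotoxin-1, an ASIC1a inhibitor. If D-AP5 helps only with the inhibitor present, ASIC activity was probably hiding its benefit.
4. Measure released glutamate. Even blockers that spare ASIC1a can push it up severalfold during deprivation and worsen ASIC-dependent damage, so step 3 is always required.
5. Revisit negative DL-AP5 results with each isomer separately. Evidence comes from mouse neurons and transfected cells, and L-AP5 has not been directly shown to cancel protection.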